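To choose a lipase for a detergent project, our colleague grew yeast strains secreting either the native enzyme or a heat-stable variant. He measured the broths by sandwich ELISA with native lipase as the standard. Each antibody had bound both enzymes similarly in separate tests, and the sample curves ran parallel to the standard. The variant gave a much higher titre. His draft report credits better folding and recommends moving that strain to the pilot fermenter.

The recommendation is premature, because a higher reading could mean that the variant is easier to detect once captured. Separate antibody tests never examine that state. Capture may shift the conformation of a distant region, and glycans may affect access. Parallel curves offer no protection, since multiplying every apparent concentration by four would leave them just as parallel. Too little is known to predict the size or direction of such an error for these enzymes, so he must measure it.

He should purify both lipases from the same yeast process and establish their concentrations by A280. Both then go on one plate, serially diluted in lipase-free broth, with a four-parameter logistic fit for each. The variant's response factor is its concentration according to the native curve divided by its actual concentration.

Each strain's titre should come from its own enzyme's curve, supported by recovery of about five known additions across several days. Dividing the draft's variant titres by the factor is valid only if it holds across dilutions. The folding explanation and the pilot run both depend on an advantage surviving recalibration.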